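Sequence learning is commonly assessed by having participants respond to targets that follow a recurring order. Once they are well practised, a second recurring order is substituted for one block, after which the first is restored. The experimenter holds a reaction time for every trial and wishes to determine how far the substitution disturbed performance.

The appropriate unit of analysis is one repetition of the sequence. Predictions begin adapting within two or three repetitions, and restoration demands comparable readjustment. Contrasting entire blocks therefore tends to subtract an inflated baseline from a diluted response.

Plot median correct reaction times by repetition and report three quantities. Initial cost is the first two transfer repetitions minus late training. Adaptation is early minus late transfer, less the corresponding training difference. Recovery is the speeding after restoration. These windows remain unvalidated for reaction times, and a flat transfer curve favours the more precise whole-block contrast.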